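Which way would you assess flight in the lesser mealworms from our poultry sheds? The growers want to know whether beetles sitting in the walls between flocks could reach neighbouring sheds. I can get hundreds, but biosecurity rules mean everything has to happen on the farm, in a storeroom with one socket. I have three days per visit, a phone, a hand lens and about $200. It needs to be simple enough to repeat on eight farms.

Use an overnight takeoff test in which beetles can only reach a trap by flying. Lesser mealworms fly mainly after dark and in warmth, so tossing them would underestimate it.

Put 30 beetles in a smooth, steep-sided cup with a cardboard cone for launching, kept clear of the sides. Stand this inside a mesh-covered bucket with a little soapy water in the bottom. Check first that they can't climb the cup, and dust it with talc if they can. Include one control with its cup covered in mesh to reveal leaks.

Run four buckets a night in an insulated enclosure at about 30 °C, using a heat mat, thermostat and small dim lamp on a power strip. Collect from the walls on day one, test fresh batches on both nights, and count fliers, stayers and dead each morning. Record temperature, days since flock removal and recent insecticide use. If none flies, give them the second night without food and check for full hindwings with your lens. Before calling them flightless, also try 20 on a wet earthen tile half covered in a tray of water, clear of the sides, inside a covered bucket. Some sheltering darkling beetles will fly to escape wetness, though lesser mealworms tolerate damp and may not.

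This shows willingness to fly but not distance, so also hang sticky cards outside the vents and at neighbouring sheds, and set baited tube traps along the ground, because they may simply walk across. Cool nights can give empty traps despite capable fliers. Leave the cheap buckets at each farm, and agree disinfection of the electrics with the growers.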